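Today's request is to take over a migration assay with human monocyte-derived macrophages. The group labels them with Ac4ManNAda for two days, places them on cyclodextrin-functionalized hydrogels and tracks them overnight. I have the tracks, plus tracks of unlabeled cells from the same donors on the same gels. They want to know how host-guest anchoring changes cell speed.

I can't assign a speed difference to anchoring until I know what the label does alone. In RAW 264.7 cells, 400 µM for 48 hours increases migration and CD11b without any cyclodextrin, and CD86 and F-actin reach roughly LPS levels. Nitric oxide isn't induced, so a clean Griess result wouldn't reassure me. That knowledge comes from one mouse line, and I have to find out whether it holds for our donors.

For each donor, I'll set up cyclodextrin-free wells with vehicle, the label, amantadine and adamantanecarboxylic acid up to 800 µM, ManNAc at five times the label dose, dose-matched Ac4ManNAc, and LPS (100 ng/mL, 24 hours). I'll read CD11b, CD86 and phalloidin as ratios to vehicle and check the reagent for endotoxin. In RAW cells, soluble adamantanes partly copy the label and ManNAc doesn't. A response here to tags but neither sugar would point to the cage.

Then I'll need plain gels. Speed on cyclodextrin gel minus speed on plain gel, within one labeled batch, estimates anchoring, and preblocking with amantadine should shrink it. Labeled minus unlabeled speed on plain gel estimates activation.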